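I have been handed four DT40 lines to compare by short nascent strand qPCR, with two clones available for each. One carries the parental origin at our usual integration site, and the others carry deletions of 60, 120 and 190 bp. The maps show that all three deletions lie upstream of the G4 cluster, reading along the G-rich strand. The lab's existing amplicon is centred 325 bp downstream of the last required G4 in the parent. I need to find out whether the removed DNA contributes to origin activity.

The deletions are all upstream of the motifs, and the amplicon is downstream. Nothing has been removed between the last G4 and the primers, so the midpoint stays at 325 bp in all four lines.

I would worry about a shared pair if a deletion fell within that interval. It would draw the amplicon closer to the motifs, potentially higher on the nascent strand peak, and a shortened origin could look stronger just through position. I would then need separate primers to restore the distance. Here the existing pair already samples the same position in every construct, so I will use it throughout.

I will calibrate it on genomic DNA from each line and measure both clones. Each value will be expressed relative to a strong endogenous origin in the same preparation, with copy number taken into account, and I will run our background amplicon about 5 kb away. Then I can compare each deletion directly with the parent. A reproducible drop will suggest that the missing upstream DNA contributes to initiation there.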